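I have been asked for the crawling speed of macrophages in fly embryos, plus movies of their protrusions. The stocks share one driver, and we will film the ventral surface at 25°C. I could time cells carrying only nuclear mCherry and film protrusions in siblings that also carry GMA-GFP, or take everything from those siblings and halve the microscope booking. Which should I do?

With the cheaper option, every timed cell has something bound to its motor. A measuring aid that touches working machinery can shift its performance while everything looks healthy. I remember that recording pipettes can hide connections between neurons in brain slices, possibly by leaking nucleotides, even though the traces are clean.

Here the contact is between GMA-GFP and actin. If it hinders crawling, I would publish a low speed as the natural one. For macrophages that is only a suspicion. In pupal fat body cells with Lsp2-Gal4, however, GMA-GFP does alter speed, despite previous use there and without the actin abnormalities that accompany slowing by Utrophin-GFP. LifeAct-GFP has no significant effect on speed there and is the one to use, though that ranking may not transfer.

I will take the first option and add a LifeAct-GFP cross. I will track nuclei in about twenty embryos per genotype, matching region and frame interval, and accept a reporter only if its actin dynamics look normal and its speed stays close to the mCherry-only value.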